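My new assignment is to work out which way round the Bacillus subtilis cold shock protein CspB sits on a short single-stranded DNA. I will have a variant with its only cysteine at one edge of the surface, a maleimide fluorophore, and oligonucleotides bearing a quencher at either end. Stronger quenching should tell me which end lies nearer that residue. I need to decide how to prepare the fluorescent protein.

The obvious first attempt is TCEP and a generous amount of dye overnight, with DNA binding as proof of success. That would not satisfy me here. Such a reaction labels amino groups, and the product can still report binding, but dye spread across lysines would blur my orientation. Nor can I take the thiol for granted. The cytochrome b5 T70C disulfide dimer comes through TCEP treatment and is reduced by DTT, and my variant might be similar.

I will begin with half an hour in 10 mM DTT at room temperature. After thorough desalting, so that no DTT competes for maleimide, I will immediately add five equivalents of dye for two hours at room temperature. A nonreducing gel of the stock beside the desalted protein must show that I labeled monomer. Cysteine-free CspB, treated alike, should remain almost unlabeled. Poor uptake will send me back to the reduction and the column.

Last comes a tryptic map by tandem mass spectrometry, searching cysteine, lysines and the amino terminus. I will compare the two quenchers only with protein labeled at the cysteine alone.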